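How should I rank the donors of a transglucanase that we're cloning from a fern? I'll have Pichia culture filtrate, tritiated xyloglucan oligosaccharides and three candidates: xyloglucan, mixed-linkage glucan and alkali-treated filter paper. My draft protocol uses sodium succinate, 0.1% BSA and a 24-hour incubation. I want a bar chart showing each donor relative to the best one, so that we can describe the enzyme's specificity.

Measure the ranking at both 0.1% and 3% (w/v) BSA before drawing the chart. With some enzyme preparations, routine BSA leaves activity on paper far below its value at percent levels, while soluble donors are hardly affected. That can pass for a dislike of cellulose. Whether your fern enzyme behaves this way is an open question.

Make 20 µl mixtures with filtrate, BSA, 0.1 M succinate (pH 5.5) and 0.4–1.0 kBq of acceptor. Put each on 20 mg of your paper, or include 0.5% soluble donor. Incubate triplicates for 24 hours at 20 °C, and subtract heat-inactivated blanks.

A gain on paper alone calls for a BSA titration, after which you should try the lowest near-maximal level for all three donors. Gains on the soluble donors too call for titrating them all to see whether their ratios shift. With no gain on paper, keep 0.1% and examine cellulose accessibility.

If you can't spare filtrate for this comparison, use 3% throughout. Put the BSA level and paper pretreatment in the chart's legend.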